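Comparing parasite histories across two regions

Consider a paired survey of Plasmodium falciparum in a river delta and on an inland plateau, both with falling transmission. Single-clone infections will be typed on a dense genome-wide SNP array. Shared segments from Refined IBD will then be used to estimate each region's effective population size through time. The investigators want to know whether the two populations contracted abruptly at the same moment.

A quick reading would turn matching dips near 20 generations ago into a shared bottleneck, although both could be artifacts. In simulated declines, segments inherited from ancestors under 1.5 generations back create part of a false IBDNe dip there. Excluding them greatly reduces it, but requires ages that field data lack. A 4 cM minimum retains these long segments.

Because laboratories report differing results, simulate smooth declines with the array's markers and each region's sampling, comparing curves before and after exclusion. Compare the regions' broad trends, and claim a shared bottleneck only with independent support.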